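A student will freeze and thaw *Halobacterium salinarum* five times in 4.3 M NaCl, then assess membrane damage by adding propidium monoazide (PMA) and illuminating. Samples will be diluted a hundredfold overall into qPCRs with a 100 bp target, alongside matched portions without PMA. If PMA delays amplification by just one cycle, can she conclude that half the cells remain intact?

**Model answer.** Salt carried into the PCR is little concern, since it is heavily diluted and equal in both portions.

The weakness is that damage registers only when a reagent gains entry, and limited entry makes a complete effect look partial. Similarly, a chemical attacking a transporter's inner face seems a feeble inhibitor until detergent lets it across the membrane. Here the protein S-layer probably restricts PMA, while salt and the short target further reduce suppression. Fewer than half may be intact, and without a killed control she cannot tell how many fewer.

She needs both spheroplasting and a long amplicon. She should move cells into 2 M NaCl, 25 mM KCl and 15% sucrose, disaggregate the S-layer with 5 mM EDTA for ten minutes, apply PMA, and amplify about 580 bp. Killed controls then shift over ten cycles, compared with six without EDTA and three at 100 bp. Healthy cells keep their signal, but she must verify that thawed survivors also tolerate the treatment.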